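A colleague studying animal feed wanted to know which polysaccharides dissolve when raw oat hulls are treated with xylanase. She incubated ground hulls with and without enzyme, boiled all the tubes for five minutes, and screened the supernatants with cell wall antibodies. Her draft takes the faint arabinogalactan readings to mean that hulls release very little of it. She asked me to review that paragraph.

The conclusion needs an unheated comparison. Un-pretreated grass tissue can shed arabinogalactan into buffer alone, and brief heating can remove much of its signal, along with that of rhamnogalacturonan-I. Because her controls were boiled too, they could not reveal this. The likely explanation is precipitation of proteins carrying the glycans, in which case removing the hulls before boiling would not help.

I recommended repeating the digest and finishing with 5 minutes on ice. She should centrifuge at 4 °C for 15 minutes at 4,000 × g, filter cold through a low-binding 0.2 µm membrane, and snap-freeze single-use portions for storage at −80 °C. These should be thawed on ice and coated at one common dilution.

Support for this effect is narrow, and hulls may behave differently. Alongside enzyme-only blanks, she therefore needs replicate enzyme-free hull samples, some heated and some kept cold. Boiling can stay only for antibody groups that read alike within replicate scatter. If adding xylanase to a xylan-spiked, clarified control just before coating lowers its signal, she should read xylan from a separate heat-inactivated portion.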